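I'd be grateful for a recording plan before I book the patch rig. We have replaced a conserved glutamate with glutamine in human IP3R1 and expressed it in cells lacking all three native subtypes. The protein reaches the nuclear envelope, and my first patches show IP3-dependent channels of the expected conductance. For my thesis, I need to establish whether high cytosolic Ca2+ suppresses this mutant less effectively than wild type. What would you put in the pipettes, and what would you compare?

Your most consequential ingredient is ATP. Use 100 µM Na-ATP, a little below its EC50, with 1 µM IP3 and no Mg2+. It is tempting to boost activity with 5 mM, but that much free ATP can abolish the difference you are seeking, whether IP3 is at 1 or 10 µM. The lower amount sacrifices very little signal.

Fill pipettes with 0.05, 0.2, 1, 10, 30, 100 or 300 µM free Ca2+, set with a chelator and checked by measurement. Activity may still be near its peak at 10 µM, so devote most recordings to the wild-type decline beyond it, going past 300 µM if you must.

Follow with a 5 mM ATP set, working out and measuring its free Ca2+ afresh. Reproduce any separation at 10 µM IP3, and include IP3-free controls.

Fit each side of the bell with its own Hill curve. Your claim holds if the rising sides agree and the mutant's falling side lies higher. Only one site is known to show this ATP dependence, so report both sets.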